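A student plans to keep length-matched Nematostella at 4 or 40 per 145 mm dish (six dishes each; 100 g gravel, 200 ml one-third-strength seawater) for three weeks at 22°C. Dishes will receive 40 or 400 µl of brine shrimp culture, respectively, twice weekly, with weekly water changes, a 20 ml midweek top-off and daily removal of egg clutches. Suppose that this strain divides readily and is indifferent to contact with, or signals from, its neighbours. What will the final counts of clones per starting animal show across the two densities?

Scaling food with animal number gives both groups the same ration, 10 µl per starting animal per feed, but the crowded dishes receive ten times the nitrogen in the same water. Still-water culture with weekly changes relies on an animal with modest metabolism and a tolerance of stale water. That would be doubtful for a fish larva or reef coral, but such culture is routine for Nematostella, a small burrower from stagnant salt-marsh pools.

As a rough estimate, 400 µl might hold several hundred to a thousand nauplii, each containing about 0.2 µg of nitrogen. Two feeds would then supply at most about 2 mg of nitrogen per litre each week, even if all of it became ammonia. Near pH 8 and at 22°C, only a few percent is un-ionised, giving less than about 0.1 mg per litre just before a change. Growth and gravel biofilm will lower that further. Suppressing fission in so tolerant an animal would probably take considerably more, and removing egg clutches eliminates another source of decay.

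The design also relies on food being shared comparably. Nauplii keep swimming for hours in this salinity, so even four anemones should have time to catch much of their ration, and any difference in capture should be modest.

Given a strain that ignores its neighbours, I expect about the same number of clones per starting animal at both densities. The crowded dishes should produce roughly ten times as many clones in total, with the four-animal dishes showing more scatter.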